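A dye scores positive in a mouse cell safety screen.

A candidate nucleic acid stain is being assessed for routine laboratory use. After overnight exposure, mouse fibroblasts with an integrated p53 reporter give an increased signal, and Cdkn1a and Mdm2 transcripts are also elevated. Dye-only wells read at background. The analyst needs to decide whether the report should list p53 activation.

Both signals could reflect disturbed nucleosomes. Doxorubicin and other histone-evicting intercalators can activate integrated reporters independently of p53, and at least one similarly raises endogenous target transcripts.

To resolve this, measure both endpoints in matched normal and Trp53-knockout fibroblasts. Run bleomycin alongside, since it breaks DNA without histone eviction and should induce the reporter only with p53 present. Attribute the dye's response to p53 if knockout eliminates it. Otherwise, record a p53-independent component.

The evidence comes from a few human lines and varies among laboratories, so verify it in your mouse cells.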